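Can an assay collect more than it was meant to? A reagent used to trap free cysteine in cell extracts also pulls cysteine from a reversible complex with pyruvate. Both end up as one product, so "free cysteine" reads high. A pooled signal overstates any single source.

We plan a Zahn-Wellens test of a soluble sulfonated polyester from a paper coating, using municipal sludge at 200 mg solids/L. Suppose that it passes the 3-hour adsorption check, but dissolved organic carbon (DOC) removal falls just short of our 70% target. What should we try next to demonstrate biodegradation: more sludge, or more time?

Both options enlarge a total without revealing what feeds it, and so may just enlarge the unwanted share.

| Cysteine assay | Sludge test |
|---|---|
| Trapped product | DOC lost |
| Free cysteine | Carbon biodegraded |
| Cysteine from the complex | Probably, sorbed fragments |

More sludge supplies more surface, and more time releases more fragments. Either could produce a false pass, since the 3-hour check says nothing about breakdown products that appear later.

There is no offending reagent to omit here, so add a measurement. Run 28-day sealed-bottle respirometry with CO₂ traps and blanks, at 100–500 mg solids/L and 2.5–4 mg solids per mg test carbon. Take initial and final DOC from the same bottles. Claim a pass only if net oxygen uptake reaches 60% of theoretical demand.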